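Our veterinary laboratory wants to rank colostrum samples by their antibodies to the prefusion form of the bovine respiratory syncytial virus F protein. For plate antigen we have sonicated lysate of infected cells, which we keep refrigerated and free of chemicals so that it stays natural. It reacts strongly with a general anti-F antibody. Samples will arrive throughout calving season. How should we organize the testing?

Most people would coat plates from that tube all season. However, F refolds irreversibly without any chemical help. On human RSV A2, prefusion F can be scarce after sonication and nearly gone after three refrigerated days. Evidence is limited to that strain, so measure your own virus's decay.

Find one prefusion-specific detector and one that binds both conformations, confirming that each recognizes bovine F. Titrate antigen beside stabilized prefusion protein in a sandwich ELISA whose capture antibody blocks neither. For each detector, multiply standard concentration by sample dilution factor at a matching absorbance in the linear range. Divide the prefusion result by the total.

Let this ratio set your harvest time. Scrape and clarify cold without sonication, then use the material that day or fix it immediately. Screen formaldehyde concentrations around 0.05% for 12–24 hours at room temperature, including an untreated control. Choose the middle of the range that retains both ratio and total F. Dialyze into 550 mM sodium chloride, store at −80 °C, verify inactivation separately, and recheck aliquots through the season.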